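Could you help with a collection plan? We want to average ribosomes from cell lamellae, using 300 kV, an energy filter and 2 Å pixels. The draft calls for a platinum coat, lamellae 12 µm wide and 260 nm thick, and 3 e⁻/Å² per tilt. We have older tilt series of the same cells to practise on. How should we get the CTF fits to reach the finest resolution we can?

Start with the depth of material that each image passes through. When a measurement adds up many slightly shifted copies of a pattern, the broad features survive and the fine ones cancel. Collecting for longer just gives a cleaner record of the smeared pattern.

The top and bottom of your lamellae will differ in defocus by 260 nm, which probably washes out the outer Thon rings. The tempting response is to turn up the exposure, and the software will seem to reward you. Between about 1 and 9 e⁻/Å², however, untilted images gain confidence score while their maximum fitted resolution hardly moves. You would use up your dose budget without extending the fits.

Fitted resolution follows local thickness, so thinner milling is the change to try. From each older series, take the image at zero tilt relative to the lamella plane, and note its score and fitted resolution separately. Measure local thickness in the tomogram, plot resolution against it, and mill to the value that meets your needs. About 180 nm is a sensible first ceiling, though it isn't an established threshold. Because the relationship is a correlation, confirm on the first batch that the lamellae really are thinner and that their fits reach further.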